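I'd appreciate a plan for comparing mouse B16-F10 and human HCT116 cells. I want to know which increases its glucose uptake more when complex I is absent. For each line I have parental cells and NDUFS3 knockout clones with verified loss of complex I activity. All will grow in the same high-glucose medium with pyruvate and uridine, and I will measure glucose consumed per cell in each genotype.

If you were switching off complex I with a drug, each line would need its own titration, since acute blockade takes about twenty times more BAY 87-2243 in B16-F10 than in HCT116. Your verified knockouts already lack the activity, so drug sensitivity has no bearing on this comparison.

Measure glucose consumption in replicate cultures over the same interval, accounting for cell growth. Divide each knockout's rate by its own parent's rate, and compare those ratios between lines, showing the variation among clones. Proceed as planned, with no inhibitor titration.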